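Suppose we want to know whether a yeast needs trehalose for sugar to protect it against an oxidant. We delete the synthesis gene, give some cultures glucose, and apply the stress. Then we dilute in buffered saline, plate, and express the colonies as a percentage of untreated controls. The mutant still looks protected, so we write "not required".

That conclusion is unsafe, because dilution can kill. *Candida albicans* lacking TPS1 dies in buffered saline, apparently from osmotic shock. Your percentage is true survival multiplied by a ratio: the fraction of stressed cells surviving dilution over the fraction of unstressed cells doing so. Nothing guarantees that those match.

So hold every strain and treatment for twenty minutes in saline, medium or one molar sorbitol, and compare colonies. Repeat your experiment in a diluent that preserves them. With sorbitol, prototrophic strains and gentler peroxide doses together, expect no glucose protection in this mutant.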